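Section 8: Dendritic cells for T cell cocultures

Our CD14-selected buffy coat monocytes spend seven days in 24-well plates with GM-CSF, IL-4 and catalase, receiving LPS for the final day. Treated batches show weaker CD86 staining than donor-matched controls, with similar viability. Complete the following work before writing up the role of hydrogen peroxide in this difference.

1. Verify peroxide removal from the supernatant with Amplex UltraRed and peroxidase. This establishes only what happened outside.
2. Compare each donor's background-subtracted CellROX medians. Treated cells may be about 50% brighter despite successful scavenging, apparently because they produce more oxidants. Evidence is sparse, so check your batches.
3. Culture both arms with vehicle or MitoQ, titrating from 20 nM for dimmer, viable cells, to test causation. CD86 recovery points to excess intracellular oxidants. If MitoQ copies or strengthens catalase's effect, a shortage is more likely.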